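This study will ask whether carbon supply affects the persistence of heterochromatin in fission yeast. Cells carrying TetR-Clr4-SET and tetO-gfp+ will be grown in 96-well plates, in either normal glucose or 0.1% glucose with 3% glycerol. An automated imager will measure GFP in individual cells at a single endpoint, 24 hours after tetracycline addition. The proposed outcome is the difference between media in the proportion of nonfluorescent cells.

We will also image both cultures before adding tetracycline, with shared acquisition settings and size filters, and compare their GFP distributions across replicates. Low glucose lowers Epe1 and increases silencing at a native boundary, but it weakens this reporter's silencing before release. An endpoint alone would mix that head start with any change in memory.

We will not divide by the initial nonfluorescent proportion, because rescaling cannot equalize starting chromatin. A reproducible shift toward higher GFP will be reported as an initial silencing defect, with inheritance left unresolved in this assay.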